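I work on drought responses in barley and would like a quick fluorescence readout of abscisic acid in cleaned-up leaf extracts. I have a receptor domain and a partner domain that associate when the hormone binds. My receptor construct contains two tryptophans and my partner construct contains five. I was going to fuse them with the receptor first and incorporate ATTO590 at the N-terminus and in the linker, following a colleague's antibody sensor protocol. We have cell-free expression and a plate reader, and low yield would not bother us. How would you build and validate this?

Make two changes before cloning: put the partner domain first, and use only the N-terminal dye.

The sensor brightens when binding relieves tryptophan quenching. That quenching requires contact, so the richer domain belongs beside the dye. A linker dye can lower the response, possibly because the dyes quench each other in both states. Tolerating a low yield does not solve that. Extra quenching is useful only if the hormone releases it.

1. Inspect a structure, if available, to check that the partner's tryptophans are accessible to the dye.

2. Encode a short N-terminal tag with one amber codon, about eight flexible residues, the partner, about fifteen flexible residues, and the receptor. Purify through a C-terminal tag to remove truncated chains.

3. Try ATTO520 first. Its compact, less hydrophobic structure may favour a larger response.

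4. In a buffer that supports binding, measure blank-corrected fluorescence with solvent alone, F0, and with saturating hormone, Fsat. Wait for a stable signal.

5. Measure the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT, giving Fden. Calculate the ceiling, Fden/F0, and the fraction of quenching released, (Fsat − F0)/(Fden − F0).

6. If the ceiling is near one, change the dye or its position to improve quenching. If it is high but little is released, work on release, for example by varying the spacer, instead of adding quenchers.

7. Titrate the hormone and fit a four-parameter logistic curve to confirm saturation and find the EC50.

8. Read extracts without sensor to measure their own fluorescence, and spike known amounts of hormone into extracts to check recovery.

Plan for modest brightening, perhaps tens of percent, and never quote the ceiling as your expected signal. These rules come from a different domain pair in buffer, and the mechanisms are inferred. If you can, compare both orders and a second kind of dye before committing your leaf samples.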